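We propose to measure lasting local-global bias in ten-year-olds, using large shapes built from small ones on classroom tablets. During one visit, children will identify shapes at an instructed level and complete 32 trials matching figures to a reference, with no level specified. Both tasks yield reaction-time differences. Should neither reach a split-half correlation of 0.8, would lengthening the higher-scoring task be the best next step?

The proposal judges a lasting quality by repeats taken on one occasion. Whatever those repeats share cannot show up as disagreement, so confidence is inflated. Protein modellers meet this when they rank force fields by rerunning one protein: the error bars omit differences between proteins, which can overturn the ranking.

Here both halves share the child's condition that day, and you could lengthen the wrong task. In adults, split-half and retest reliability can give opposite rankings. Instructed-level bias is internally consistent but retests at only 0.3-0.4, probably because of temporary states, and extra trials don't help. Matching reaction-time bias can retest near 0.7, on thinner evidence.

Children may differ, so repeat both tasks a week later and bootstrap children for intervals on both correlations. A low split-half from 32 trials is too uncertain to cap retest, even after correction. If matching retests at or above its low split-half, put your extra trials there.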